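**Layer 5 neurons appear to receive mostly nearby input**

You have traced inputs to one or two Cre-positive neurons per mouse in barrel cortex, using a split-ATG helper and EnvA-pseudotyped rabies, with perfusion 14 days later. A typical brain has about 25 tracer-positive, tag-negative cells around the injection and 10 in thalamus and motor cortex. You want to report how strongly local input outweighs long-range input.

**Likely problem:** Some of those 25 cells may have no connection to a starter. Even split-ATG helpers can leak enough TVA without Cre to admit properly pseudotyped tracer, apparently with too little tag to stain or glycoprotein to support spread. This inflates only the nearby count, sometimes by as much as a single starter contributes.

**Remedy:**

1. Inject several Cre-negative mice with the same batches and doses at the same coordinates. Perfuse them at 14 days too, since labelling accumulates, and sample them identically.
2. Count their local cells (B), and confirm that thalamus and motor cortex are empty.
3. From the experimental local counts (L, excluding starters) and distant counts (D), calculate (mean L − mean B)/mean D.
4. Recalculate each brain as (L − Bmax)/D, using the highest control count. If L does not exceed Bmax, keep the brain and report its local labelling as indistinguishable from background.

Present raw, control and corrected values, and claim a local majority only if it survives. Until you have controls, 2.5 is an upper estimate of the transsynaptic labelling ratio.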